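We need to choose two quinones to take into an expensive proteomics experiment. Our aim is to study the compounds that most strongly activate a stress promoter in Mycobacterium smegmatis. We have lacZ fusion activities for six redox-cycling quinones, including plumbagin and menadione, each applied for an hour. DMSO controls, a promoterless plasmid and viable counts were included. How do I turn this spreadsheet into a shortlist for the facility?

Measure mRNA before booking the run. Oxidants can inactivate β-galactosidase and may impair translation, so your spreadsheet could favor the gentlest quinones and discard the best inducer. None of your controls measures that loss.

1. Repeat the treatments with at least three independent cultures, harvesting RNA and extract from the same flasks.

2. Run quantitative RT-PCR for the native gene, lacZ and 16S rRNA. Confirm that 16S stays steady, and include reactions without reverse transcriptase to catch plasmid DNA.

3. Calculate ΔCt = Ct(target) − Ct(16S). If amplification is close to perfect, mRNA fold = 2^(ΔCt DMSO − ΔCt quinone). This is the number that matters most for your shortlist.

4. To learn whether the activities are usable, incubate extract from untreated, LacZ-expressing cells with each dose or DMSO for an hour. Add reducing agents only at the assay, and include quinone-only blanks. Retention is treated activity divided by DMSO activity.

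5. Give the same treatments to cells carrying a constitutive or operator-deleted fusion. Measure lacZ mRNA as well as activity, since even that promoter may respond. Activity falling relative to mRNA indicates interference.

6. Accept enzyme data only where neither test shows loss beyond replicate scatter. If a quinone fails, retest at a lower dose or compare all six by mRNA. Do not divide by retention as a correction, because exposure in extract differs from exposure inside cells.

7. Calculate enzyme fold as treated over control specific activity after background subtraction. Report it beside mRNA fold, and let the native transcript choose your two compounds if the rankings conflict.

The evidence for inactivation is limited and involves high doses, so steps 4 and 5 may clear yours. Also, a gap between the readouts does not prove damage. Stable, pre-existing LacZ compresses short-term induction, and plasmid and chromosomal promoters can behave differently.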